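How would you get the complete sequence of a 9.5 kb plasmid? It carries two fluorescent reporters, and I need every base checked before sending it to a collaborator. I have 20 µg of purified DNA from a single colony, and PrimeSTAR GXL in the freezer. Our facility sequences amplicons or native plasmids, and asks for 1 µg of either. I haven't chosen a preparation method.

Wanting every base of a circle makes me check whether anything will overwrite part of it. When scarce plasmid is amplified with back-to-back primers, the oligos replace about 50 bases and hide variants. The answer then is a facing pair spanning about 130 bp. With GXL, this also yields the whole circle plus the overlap, for reasons unknown, and supplies internal copies of both primer sites.

But that blind spot needs PCR primers, and you have twenty times the DNA required without amplifying. No oligo will replace any of your sequence, so there is nothing for an overlap to recover. Send 1 µg for ordinary native plasmid sequencing, assemble the circle and compare it with your map.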